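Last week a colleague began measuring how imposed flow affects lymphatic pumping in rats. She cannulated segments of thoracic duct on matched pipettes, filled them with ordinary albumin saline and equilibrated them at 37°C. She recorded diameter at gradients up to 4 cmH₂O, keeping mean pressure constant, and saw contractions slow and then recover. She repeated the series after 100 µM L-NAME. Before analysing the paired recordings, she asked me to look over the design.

Her design is sound, and she should go ahead with the paired analysis.

I would have hesitated over mesenteric segments carrying three or four valves. In plain albumin saline those seldom respond to such gradients, probably because they receive too little shear. They call for shortening or for 1 mM luminal L-arginine, and since arginine competes with L-NAME, blockade then needs separate vessels.

She is working with thoracic duct, however, which is more sensitive to flow, and hers already slow reversibly in the usual solution. There is no missing response to rescue and no added arginine to undermine the blocker. Importing the mesenteric supplement would only complicate a native measurement.

She should express frequency and amplitude at each gradient relative to the zero-gradient period of the same run, then compare those changes before and after L-NAME within each duct. She should also report any shift in resting contractions caused by the drug. A smaller flow effect after blockade would support a contribution from nitric oxide in this vessel.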